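If you transfect cells, you naturally assume that your fluorescent control protein just reports how much DNA got in. But add extra copies of a scarce threonine transfer RNA, and the control can rise too, possibly because that RNA reads additional codons. Divide by it, and your target gene's response shrinks or disappears.

The general point is that division cannot tell the nuisance you wanted removed from everything else your reference is doing. Now let's take that into an imaging suite.

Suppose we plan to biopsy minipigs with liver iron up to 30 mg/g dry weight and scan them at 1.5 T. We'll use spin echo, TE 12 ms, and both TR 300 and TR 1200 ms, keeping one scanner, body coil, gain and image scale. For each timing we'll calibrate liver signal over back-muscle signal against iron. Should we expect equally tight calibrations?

Muscle is our fluorescent control, and scanner scaling is our DNA delivery. But we've held scaling constant, so much of what muscle brings is its own variability. In the cells the error ran one way, whereas here it spreads the points. The analogy can't tell you which timing suffers. That is a fact about this system, resting on modest evidence: expect the ratio to be looser at 300 ms, perhaps because muscle recovers slowly between pulses. You might then wrongly decide that fast scans carry less information about iron.

In this range, liver alone calibrates well at both timings. Dividing by muscle hurts at short TR, and helps only slightly at 1200 ms. So for the short scan, take the mean of a uniform 10 × 10 mm patch of liver and regress the natural log of biopsy iron on that untransformed number. Watch for drift with a phantom, and recalibrate if gain, coil, scaling or scanner changes.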